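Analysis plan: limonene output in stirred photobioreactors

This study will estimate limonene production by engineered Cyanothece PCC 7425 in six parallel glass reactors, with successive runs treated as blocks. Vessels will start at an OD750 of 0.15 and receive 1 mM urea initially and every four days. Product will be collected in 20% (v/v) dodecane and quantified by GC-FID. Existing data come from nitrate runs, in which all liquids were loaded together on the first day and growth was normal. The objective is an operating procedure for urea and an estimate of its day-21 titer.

A titer measured in dodecane reflects the solvent's effect on growth as well as its capture of product, and that effect depends on the medium. Dilute urea cultures can be inhibited by an overlay that nitrate cultures tolerate. Loading everything together could therefore sacrifice weeks of production to retain the probably small output of the first three days. Our provisional procedure will add dodecane at 72 hours, subject to the following analysis.

1. We will cross two nitrogen sources with three treatments: dodecane at inoculation, dodecane at 72 hours, and no dodecane. Each combination will appear once in each of three runs, with vessels assigned at random.
2. Inocula will be washed twice in nitrate-free medium. Nitrate vessels will receive 2 mM nitrate for each 1 mM urea supplied to the others. Stirring, light and gas supply will be identical.
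3. Growth will be measured as the increase in OD750 in aqueous samples. Each overlaid vessel's growth will be divided by that of the solvent-free vessel with the same medium and run. This separates solvent inhibition from weak growth on urea itself.
4. The primary outcome will be (overlay concentration × remaining overlay volume + limonene withdrawn earlier) ÷ culture volume. We will report the difference between timings within each run, together with its mean and uncertainty.
5. That outcome will determine the timing. Limonene per cell will be descriptive only, because it can conceal lost biomass.
6. If growth ratios stay well below one despite the delay, we will test later addition or a denser inoculum. Wherever immediate addition does not impair growth, we will retain it.

Support for 72 hours is limited, and it may not be optimal in these reactors. Our design cannot distinguish a benefit of higher cell density from acclimation to urea. Even with the delay, we anticipate at most about half the nitrate titer.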